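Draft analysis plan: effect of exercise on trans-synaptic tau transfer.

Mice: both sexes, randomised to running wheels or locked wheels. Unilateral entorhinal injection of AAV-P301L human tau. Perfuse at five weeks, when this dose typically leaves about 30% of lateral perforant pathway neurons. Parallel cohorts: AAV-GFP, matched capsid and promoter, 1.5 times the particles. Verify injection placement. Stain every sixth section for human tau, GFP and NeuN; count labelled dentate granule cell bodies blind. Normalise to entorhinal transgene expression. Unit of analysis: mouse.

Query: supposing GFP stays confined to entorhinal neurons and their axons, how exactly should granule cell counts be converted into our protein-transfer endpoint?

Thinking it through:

The usual conversion divides tau-positive recipient cells by donor expression, with GFP showing that the vector stayed put. That assumes the donors remain present to be measured and that the control vector experiences the same conditions. Here about 70% of the relevant donors are gone by five weeks.

Direct leakage into the dentate, or ordinary trans-synaptic passage of the capsid, should also show with GFP, especially at 1.5 times the dose. Confined GFP makes both unlikely and leaves nothing to subtract. But GFP neurons presumably stay largely intact, while tau neurons and their terminals disintegrate. Degeneration could release vector material that healthy axons retain, allowing granule cells to make human tau themselves. I am unsure how often that happens, but extra GFP particles do not test it. Even authentic protein uptake could come from debris, so I could not call it specifically synaptic.

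The denominator worries me more. Entorhinal expression at five weeks measures the survivors, whereas granule cells may have acquired tau from neurons that have since died. If running protects donors, the denominator rises and transfer appears to fall even with identical granule cell counts. Dividing by surviving NeuN cells has the same flaw. Running also adds granule cells, so a percentage of all granule cells could shift too.

I would therefore not convert the counts using terminal entorhinal expression, and I am confident that ratio risks misleading us. I would estimate total human tau-positive granule cell bodies per mouse stereologically, multiplying by six and by any within-section sampling factors, and compare those totals at equal injected dose, reporting donor survival separately. I would call this protein transfer only after in situ hybridisation on spare sections shows that the tau-positive granule cells lack vector transcript, with entorhinal neurons as the positive control. Until then, the endpoint is human tau accumulation in granule cells.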